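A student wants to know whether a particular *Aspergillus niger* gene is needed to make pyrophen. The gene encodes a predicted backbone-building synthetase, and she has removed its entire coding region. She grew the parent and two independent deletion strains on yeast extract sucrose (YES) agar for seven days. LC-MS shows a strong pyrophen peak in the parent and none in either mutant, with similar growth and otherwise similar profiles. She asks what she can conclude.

Begin with what produces a peak. The fungus must switch a pathway on, and the pathway's enzymes must then assemble the compound. A deletion can interrupt either stage.

If it removes a regulator, the medium may make that regulator unnecessary. This is why strains lacking LaeA still produce asperrubrol, atromentin and JBIR86 on YES, and why such mutants are better compared on Czapek yeast autolysate agar, where the requirement shows.

Her gene, however, encodes an assembly enzyme. Switching the pathway on by other means cannot restore a protein whose coding region is gone. It follows that her medium only has to support good production in the parent. YES does that for pyrophen, so the ordinary comparison stands.

She should confirm the peak by retention time and fragmentation, integrate it in each replicate and divide the detection limit by the parent's mean signal. That gives an upper bound on the fraction remaining in the mutants. Since independent deletions agree and growth is normal, she can report that the gene is required for pyrophen production in these cultures.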